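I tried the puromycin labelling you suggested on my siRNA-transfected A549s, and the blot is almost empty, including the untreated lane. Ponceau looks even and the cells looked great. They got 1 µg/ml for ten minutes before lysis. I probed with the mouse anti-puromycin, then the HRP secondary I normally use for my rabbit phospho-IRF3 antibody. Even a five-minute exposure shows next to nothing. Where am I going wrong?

The secondary is almost certainly the problem. The one you use for rabbit phospho-IRF3 is anti-rabbit, so it won't detect a mouse primary. You need anti-mouse HRP.

You can probably rescue the same membrane without stripping. Wash it three times in TBST, add anti-mouse IgG HRP at about 1:5,000 in 5% milk for an hour at room temperature, wash well and develop, starting with short exposures. If it has been sitting for days, reblock and repeat the primary overnight first. Rewet dried PVDF in methanol. You should see a smear down the untreated lane.

If it is still faint, the labelling may be light. Ten minutes at 1 µg/ml often works, but 10 µg/ml for 10 to 15 minutes gives a stronger signal. Add it straight to the warm culture medium, as PBS washes or cooling beforehand suppress translation. If the blot is completely blank, spot a little primary on a scrap of nitrocellulose, block it, and apply the new secondary and ECL. No spot points to the detection reagents, including azide in the HRP buffer.

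Next time, include a lane without puromycin and one pretreated with 50 to 100 µg/ml cycloheximide for 15 minutes, both of which should be nearly blank. Quantify whole lanes against Ponceau, comparing with your non-targeting siRNA.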